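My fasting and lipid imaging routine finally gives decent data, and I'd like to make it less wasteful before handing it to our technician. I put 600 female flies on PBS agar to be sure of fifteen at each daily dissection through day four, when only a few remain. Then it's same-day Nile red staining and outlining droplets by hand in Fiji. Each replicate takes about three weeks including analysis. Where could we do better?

The biggest saving is probably to change the medium, since flies on PBS agar can die sooner than their reserves require. You dissect only about 75 of those 600 flies, and the day four survivors are an unusually resistant minority, so they may misrepresent typical lipid loss.

1. Use 2% agar with only the salts, trace metals and acetate buffer of the standard holidic diet. Fasting females can live days longer on it, but the gain depends on strain and temperature, so first run a few vials alongside PBS. If roughly 80% reach day four, about 100 to 120 flies should do. Don't pool results across media.

2. If survival stays poor or you must match earlier PBS data, end when roughly 80% are alive, perhaps sampling at 0, 16, 32 and 48 hours. If day four is still essential, run it separately and label it as survivors.

3. Use females matched for age and rearing density, at 15 to 20 per vial, and assign vials to time points beforehand to limit selection bias. Transfer to fresh vials every second day.

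4. Fix dissected tissue in 4% paraformaldehyde for 20 to 30 minutes, wash, and hold it in PBS at 4°C. Stain the whole series together within a week. Avoid detergents and alcohols, which disturb droplets, and image promptly with identical settings.

5. Replace outlining with a Fiji macro that runs background subtraction, thresholding, watershed and Analyze Particles. Validate it against about 20 images you've already outlined, including fed and starved samples. If crowded droplets merge, try Cellpose or report lipid area fraction.

6. Treat each fly as one observation, and subsample your data to see whether ten per time point would suffice.

For the handover, have your technician compare same-day and stored tissue once, which checks the change and doubles as training.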